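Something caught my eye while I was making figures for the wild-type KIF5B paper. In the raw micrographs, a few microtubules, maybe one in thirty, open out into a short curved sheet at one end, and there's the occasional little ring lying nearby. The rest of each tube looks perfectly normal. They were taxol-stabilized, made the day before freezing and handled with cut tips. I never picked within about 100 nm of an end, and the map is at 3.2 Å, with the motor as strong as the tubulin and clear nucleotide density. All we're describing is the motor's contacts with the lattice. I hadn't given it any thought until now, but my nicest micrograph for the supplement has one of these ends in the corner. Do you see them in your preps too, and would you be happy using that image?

Yes, I'd happily use that image. Short curved sheets at a few ends and the odd ring are normal in taxol-stabilized preps, because protofilaments curl where they lose their lateral contacts and some break off. One in thirty in day-old microtubules is unremarkable. You also excluded the ends, and a 3.2 Å map with strong motor and clear nucleotide density shows that the lattice you analyzed was sound.

Leave the micrograph uncropped, add a scale bar, and state in the methods that segments within about 100 nm of an end were excluded. No extra controls or reprocessing are needed.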